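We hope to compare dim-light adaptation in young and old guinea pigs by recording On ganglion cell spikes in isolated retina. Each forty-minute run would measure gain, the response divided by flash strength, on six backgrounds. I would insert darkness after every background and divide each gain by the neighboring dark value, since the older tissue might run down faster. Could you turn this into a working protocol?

The main thing to establish is whether those repeated dark values measure rundown alone. In On parasol cells of isolated peripheral macaque retina, gain in darkness is slightly less than the maximum, and that deficit diminishes after a background. We can't assume guinea pig cells do the same. If they do, though, your correction would build light history into the curves, and any age difference in that history effect could pass for a difference in adaptation.

Begin every run with darkness, since that costs little. Before relying on the later dark blocks, do the following in fresh tissue from both age groups.

1. Fix two or three weak flash strengths for all dark measurements, so that nonlinear scaling cannot masquerade as a gain change. Start with 10 ms flashes once per second, provided responses end between flashes.
2. Compute gain by subtracting preflash firing from the response and dividing by strength.
3. Record dark gain, keep the retina dark for forty minutes, and record it again.
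4. Record gain on a dim reference background. A sensible starting level is 0.05 photoisomerizations per rod per second, borrowed from the macaque cells, where gain is steady at that level.
5. Run your intended series, adjusting flashes for similar responses well below saturation and revisiting the reference periodically.
6. Repeat the reference and the dark measurement, and set each difference beside the variation between trials.

Should the reference move, or dark gain wander before any background, suspect drift or incomplete recovery. Give the cell time, test again, and leave it out if it stays shifted. Should both hold steady at both ages, keep your interleaved darkness.

Should dark gain alone move, and only following light, first try collecting all dark responses ahead of the backgrounds. Normalize to those, follow rundown on the dim reference, and use that same schedule for both ages.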